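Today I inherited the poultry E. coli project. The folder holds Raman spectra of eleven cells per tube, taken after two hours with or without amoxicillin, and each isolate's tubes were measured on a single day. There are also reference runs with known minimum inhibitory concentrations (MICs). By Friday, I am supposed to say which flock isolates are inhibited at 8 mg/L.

My instinct is to average, but that dose could be near some MICs. There, responders may shift oppositely along the same bands while other cells remain unchanged. I would cancel my own signal, and a linear rule would catch only one side. So I will subtract each isolate's same-day control mean from its cells, train a radial-kernel support vector machine on similarly centred susceptible references (untreated versus inhibited), and require six of eleven cells to vote "affected". Published support is slim, so I will check withheld reference days first.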